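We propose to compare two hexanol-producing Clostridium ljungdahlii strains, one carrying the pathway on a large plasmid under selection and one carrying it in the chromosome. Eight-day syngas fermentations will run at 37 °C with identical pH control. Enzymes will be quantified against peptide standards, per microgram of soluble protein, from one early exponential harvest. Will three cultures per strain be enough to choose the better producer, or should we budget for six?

The obvious worry, that unequal cell densities will distort the comparison, is met by expressing each enzyme relative to soluble protein.

My concern is that one moment near the start is being asked to represent eight days. Whenever candidates are judged early on something that can change, any separation that comes afterwards is invisible. More replicates only describe the early moment more precisely.

Here the moment is early exponential growth, while the outcome you want is hexanol accumulated over the whole run. If the plasmid strain's enzymes dwindle later, your sample will flatter it. Six cultures could deliver a convincing tie and lead you to shelve the better producer.

Strains with similar pathway levels in early growth can be far apart by stationary phase, and plasmid-borne expression can fall even under antibiotic selection. The evidence is thin and the cause unknown, but that late change may be the very thing that distinguishes your strains.

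I would keep triplicates and move the harvest. Run a pilot following optical density, pH and products, then collect each strain as it enters its own stationary phase, before density falls and with gas still available. Match antibiotic exposure as far as resistance allows. If there is money for six samples per strain, spend the other three on early exponential harvests from the same cultures, so that you can see any fading. If there is money for only three, take them all in early stationary phase.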